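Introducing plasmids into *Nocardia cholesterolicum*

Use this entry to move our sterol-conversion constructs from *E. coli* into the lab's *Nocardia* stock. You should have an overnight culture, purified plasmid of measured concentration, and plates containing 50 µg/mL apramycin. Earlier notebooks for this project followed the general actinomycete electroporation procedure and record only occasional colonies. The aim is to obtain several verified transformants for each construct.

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion with 1% glycine and 0.25% Tween 80, which aids dispersion. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Without icing, spin at 2,400 × g for 10 minutes at 15 °C.
3. **Wash at room temperature**, three times with deionized water and once with 10% glycerol. The customary cold washes can clump this species, probably hiding cells from DNA. Check every resuspension for persistent lumps.
4. Take up the pellet in 0.75 mL of 10% glycerol and ice it. Proceed at once, since freezing is unvalidated.
5. Electroporate 40 µL with 5–6 µg of plasmid (1 mm gap, 1.25 kV, 25 µF, 100 Ω).
6. Allow resistance to develop for two hours in 400 µL of brain heart infusion at 30 °C, then select for three to five days.
7. Require a blank no-DNA plate and PCR confirmation. Retest negatives, because colony PCR can miss transformants.

Support for step 3 is limited to one strain. Verify it by washing halves of one culture at each temperature.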